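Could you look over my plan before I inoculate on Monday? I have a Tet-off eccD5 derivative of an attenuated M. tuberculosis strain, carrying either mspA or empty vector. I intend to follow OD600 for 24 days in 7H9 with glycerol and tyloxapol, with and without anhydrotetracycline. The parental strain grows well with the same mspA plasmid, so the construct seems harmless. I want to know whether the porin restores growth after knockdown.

Change the medium first. Assemble the base from ingredients, leaving out both copper and zinc. At 7H9 levels, zinc inhibits a porin-bearing knockdown even when copper is gone, making full rescue look partial. Iron is tolerated, so use 40 mg/L ferric ammonium citrate if growth is poor. Your healthy parent cannot vouch for the conditional strain, which may be sensitive even without anhydrotetracycline. Run all your comparisons in the new base. Since this is known from only one strain, include separate copper and zinc add-backs at their 7H9 concentrations.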